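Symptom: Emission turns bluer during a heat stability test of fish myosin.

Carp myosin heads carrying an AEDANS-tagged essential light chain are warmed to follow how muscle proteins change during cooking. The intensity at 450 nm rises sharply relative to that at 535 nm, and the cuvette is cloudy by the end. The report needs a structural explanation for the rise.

The usual reading is that aggregates have buried the dye, but this assumes that a detached chain would emit redder. The free chain makes its own environment for the dye and can emit bluer.

Measure I450/I535 for free and bound tagged chain before warming, then run the free chain through the same temperature program. A higher, steady free-chain ratio points to dissociation as the regulatory domain unfolds. An equal or lower ratio means that something else must contribute. The direction is known from only one system, so check it for each species and labelling site.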